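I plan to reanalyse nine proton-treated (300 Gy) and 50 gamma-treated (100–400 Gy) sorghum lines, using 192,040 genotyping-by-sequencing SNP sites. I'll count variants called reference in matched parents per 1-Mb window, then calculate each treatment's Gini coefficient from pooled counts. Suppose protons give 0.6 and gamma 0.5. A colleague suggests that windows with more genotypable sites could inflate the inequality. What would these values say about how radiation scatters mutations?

I start with DNA damage, most of which is repaired. What remains must survive plant growth and inheritance, so lethal changes disappear and others segregate away. Sequencing then samples only DNA beside certain restriction sites, and SNP calling drops most deletions and rearrangements. Requiring a reference call in the parent removes much existing variation, but undercalled heterozygotes, seed-lot differences and outcrossing can still enter as blocks of apparent mutations.

Next I put the survivors into roughly 700 windows, averaging about 275 sites each. My colleague is right that these are uneven, since such sites typically crowd into gene-rich arms and are scarce around centromeres. Uniform mutation would reproduce that unevenness, which could plausibly supply most of a Gini of 0.5. A shared site map raises both values, however, so it doesn't readily explain their difference.

Pooling can explain it. I lose the identity of each line and compare a sum of nine with a sum of fifty, and sparser counts look more unequal by chance. As a rough illustration, if site density were exponentially distributed and mutations fell randomly among sites, the Gini would be (1 + m)/(1 + 2m), where m is the mean count per window. About 155 variants per line gives m near 2 for protons and 11 for gamma, hence 0.60 and 0.52 from an identical process. Much higher counts would shrink this effect, but any inherited blocks would still average out less across nine lines.

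So these values alone show neither that radiation clusters mutations nor that protons cluster them more. I would inspect shared variants and blocks, then simulate each line's observed count across its callable sites and compare each pooled Gini with its own null. I would also repeatedly draw nine gamma lines, matching dose and variant totals where possible. Only an excess surviving both comparisons would suggest different clustering among detectable, inherited SNPs.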